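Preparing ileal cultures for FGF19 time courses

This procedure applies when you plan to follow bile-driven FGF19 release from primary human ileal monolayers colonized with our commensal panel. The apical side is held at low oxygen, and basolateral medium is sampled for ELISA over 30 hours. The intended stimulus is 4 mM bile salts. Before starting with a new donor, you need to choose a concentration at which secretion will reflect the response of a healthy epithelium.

Damage from bile or bacteria separately need not predict damage from the pair. Low-oxygen duodenal co-cultures are wrecked by either 4 mM bile or commensals, yet remain intact with both. The bacteria might lessen cellular stress, or they might reduce the effective bile dose. Check whether your ileal cultures follow suit.

1. Plate triplicates of 0 and 4 mM bile, with and without the panel, adding bile and bacteria simultaneously. Clearing each separately could make you weaken the FGF19 stimulus needlessly.

2. Use the experiment's oxygen conditions, because tolerance in air does not guarantee tolerance in hypoxia.

3. Read Lucifer Yellow permeability and live/dead staining at 24 hours and, on a duplicate plate, at 30. Dead layers can look sound, and their low FGF19 could be mistaken for a weak response.

4. Compare combined wells with untreated wells, since your time course will use the combination. Single-ingredient controls need not survive.

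5. If the combination falls short, try 0, 2, 4 and 8 mM with bacteria and use the passing dose nearest 4. If it matches, collect the time course at 4 mM.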